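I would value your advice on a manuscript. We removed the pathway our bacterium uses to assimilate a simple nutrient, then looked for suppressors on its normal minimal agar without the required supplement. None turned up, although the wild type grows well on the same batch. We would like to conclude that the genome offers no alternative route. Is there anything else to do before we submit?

Yes, repeat the selection with much more of that nutrient. Wild-type growth shows only that there is enough for the efficient native pathway. A borrowed enzyme may require severalfold more before it can support a colony. Double the concentration stepwise from your recipe to the highest level the wild type tolerates, plate roughly 10⁷ washed cells at each, and wait at least eight days. Do this ahead of any larger screen. If you still find nothing, write that no suppressors arose at the concentrations tested, which leaves other routes possible.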